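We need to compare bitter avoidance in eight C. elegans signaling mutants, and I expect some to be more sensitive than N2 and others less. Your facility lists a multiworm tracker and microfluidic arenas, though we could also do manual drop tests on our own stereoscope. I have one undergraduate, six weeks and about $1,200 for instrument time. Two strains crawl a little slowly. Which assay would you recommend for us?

I'd use manual drop tests across a short concentration series. They score each worm's decision to reverse, so slightly slow crawling matters little, and several doses let you detect both increased and decreased sensitivity. Nine strains is manageable for one student in six weeks.

1. Spend week one training on N2 with buffer and 0.1 to 10 mM quinine hydrochloride, made fresh in M13 and protected from light. Choose three doses giving roughly 20, 50 and 80% responses. Include a defective control such as odr-3 if you have one.
2. Use week two to fix the routine. Pick L4s the day before, move the adults to unseeded plates and rest them for 15 minutes. Place a small drop just behind a forward-moving worm so that it wicks to the nose, and score reversal within four seconds. Check that both slow strains back up to head touch.
3. Collect data in weeks three to five. Test ten fresh worms per strain at each dose and with buffer, on six separate days. That is 360 worms per session, twice a week, and 60 per condition overall, enough to detect differences of about 25 percentage points at one dose. Run all nine strains each session, coded and in shuffled order, staggering transfers to keep time off food equal.
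4. Keep week six for confirming hits and analysis. Use logistic regression with strain, dose and day, correcting for the eight comparisons with N2. Look at the buffer responses first, because frequent spontaneous reversals can masquerade as hypersensitivity.

If any strain lacks a signaling inhibitor such as an RGS protein, test it beside N2 at 10, 30, 45 and 60 minutes off food in week two, then choose your rest times. Some such mutants look defective early and hypersensitive later, probably as food deprivation dampens their excess signaling.

The multiworm tracker is better if you need to measure baseline speed and reversal frequency, and I'd spend a few hundred dollars on that for the slow strains and any hits. Microfluidic arenas are better for precisely timed stimuli or adaptation, but learning to use them could take half your six weeks. Save the remaining money for a staff-assisted run on your most interesting mutants.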